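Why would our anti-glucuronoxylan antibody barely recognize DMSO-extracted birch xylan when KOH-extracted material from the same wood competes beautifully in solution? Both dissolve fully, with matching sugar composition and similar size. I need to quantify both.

The likeliest cause is O-acetylation. DMSO preserves birch xylan's acetyl groups, which can mask the epitope, whereas KOH strips them without changing sugar composition. I'd deacetylate before assaying:

1. Incubate both xylans and your standard at about 1 mg/mL in 0.1 M NaOH for an hour at room temperature.
2. Neutralize with HCl and dilute into assay buffer, matching salt throughout.
3. Run competition curves beside untreated portions. The DMSO material should shift toward the KOH curve, which should barely move.

If the treated curves are parallel, report both as deacetylated xylan equivalents. Base stock concentrations on sugar content, since acetyl contributes roughly a tenth of native xylan's mass.

If recovery is partial, treat overnight at 4 °C. Should a gap persist, calibrate each preparation against its own standard.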